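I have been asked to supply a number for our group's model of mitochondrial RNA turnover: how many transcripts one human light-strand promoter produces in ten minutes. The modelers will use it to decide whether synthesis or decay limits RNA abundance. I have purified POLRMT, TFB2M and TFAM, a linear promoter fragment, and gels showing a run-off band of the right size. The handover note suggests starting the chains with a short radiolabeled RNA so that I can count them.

This transcript starts with three identical bases, so my choice of primer could bias the whole model. I would normally reach for a dinucleotide, but here it slips, or adds the +4 nucleotide early and stops. A trimer covering +2 to +4 looks safely anchored, yet primes poorly. Either should make synthesis seem too slow, by an amount nobody has established.

I'll use the +1 to +3 trinucleotide, labeled on its 5′ phosphate. Although it is a homopolymer, it extends efficiently and specifically. That preference rests on qualitative evidence, so I want to see no ladder with the repeated nucleotide alone, one added base with the +4 nucleotide alone, and full-length RNA with all four.

Then I'll titrate primer to a plateau, find the TFAM optimum, and confirm that ten minutes is within the linear phase. Keeping unused primer on the gel, I'll multiply total primer concentration by the run-off fraction of lane counts and divide by template concentration. I must tell the modelers that this counts only primed RNA.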